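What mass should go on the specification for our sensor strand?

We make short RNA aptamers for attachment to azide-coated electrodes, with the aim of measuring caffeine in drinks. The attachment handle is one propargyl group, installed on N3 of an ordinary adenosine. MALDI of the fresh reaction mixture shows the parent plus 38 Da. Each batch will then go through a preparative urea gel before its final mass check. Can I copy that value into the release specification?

Best answer: Specify parent +28.03 Da, or you will reject good batches. During gel purification, N3-propargyladenosine opens to a formamide (+56) and continues, by deformylation, to an aminoimidazole. That conversion appears essentially complete, unlike the partial conversion of N3-methyl or N3-allyl adducts. The alkyne still works, which you can verify by copper-catalysed biotin azide labelling and a gel shift. Avoid substituting a UV assay of digested RNA, since this nucleoside is easily overlooked at 260 nm. Which purification step drives the change is unknown, so check all three masses whenever your process changes.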